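Things declared inactive often retain enough function to affect an experiment. A protein's pairing surface, for instance, can be capped by an attached tail that imitates its partner. A mutation that ruins normal pairing may leave that tail fully inhibitory, probably because it is held so close to its site.

Similarly, neutrophil physiologists try to eliminate an anion current by exchanging chloride for the larger gluconate. The channel passes gluconate too, less readily, and the remnant inflates small cation currents. The mechanisms differ, but each case mistakes a reduction for a removal.

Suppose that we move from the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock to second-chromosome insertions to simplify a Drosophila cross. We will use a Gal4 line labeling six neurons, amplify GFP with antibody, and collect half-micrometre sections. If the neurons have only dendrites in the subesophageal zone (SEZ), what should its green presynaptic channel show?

Predicting darkness assumes that an unactivated component does nothing, whereas amplification can make a faint remainder prominent. The undriven reporter is our weakened tail or poorly permeant ion, and six neurons supply little signal to outweigh it. Any surplus green would suggest output where there is none.

The third-chromosome stock can stain the SEZ aberrantly with unrelated drivers, probably independently of Gal4. The evidence is slim, and other insertions may or may not do so. Cross the new stock to flies without Gal4, then stain and image the offspring together with the experimental brains, identically. A blank SEZ would dismiss the concern. Otherwise, accept only puncta that clearly exceed this background and track separately mapped branches.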